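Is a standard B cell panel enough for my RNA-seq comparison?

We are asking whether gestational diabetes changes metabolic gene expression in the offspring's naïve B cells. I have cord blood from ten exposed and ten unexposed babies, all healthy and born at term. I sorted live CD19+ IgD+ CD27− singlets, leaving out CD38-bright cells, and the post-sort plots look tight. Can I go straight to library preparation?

Yes, go ahead. The usual concern with this gate arises in people who have accumulated memory B cells. Some of those cells fall among IgD+ CD27− events, and if their share varies with disease, a difference in mixture can look like altered gene regulation. Running the same stain again would not expose them, so adult comparisons call for receptor mutation counts. Labs disagree on how large that problem is.

Your material is cord blood from healthy newborns, which contains very few memory B cells. There is essentially no memory pool to spill into either group's gate. Further CD20, CD21 and CD24 restrictions aimed at removing it would waste scarce cells.

Prepare the libraries with exposed and unexposed samples balanced across batches. Treat each baby as one replicate, account for sex and delivery mode, and run your normal differential expression analysis. If you later sample these children at school age, check receptor mutations in those sorts, because they will have built up memory by then.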